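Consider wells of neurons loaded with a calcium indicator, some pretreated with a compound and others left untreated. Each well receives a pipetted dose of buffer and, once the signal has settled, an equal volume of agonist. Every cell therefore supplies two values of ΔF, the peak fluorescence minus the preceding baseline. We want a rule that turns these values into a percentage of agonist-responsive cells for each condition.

Buffer measurements contain real signals whenever pretreatment makes cells sensitive to moving fluid. Suppose a fraction p responds with amplitude A. Neglecting noise, mean + 3 SD equals pA + 3A√(p(1 − p)). At p = 0.1 this equals A, so the cutoff rejects even full-sized responses.

The cutoff therefore needs a bound independent of p. Fix C above pooled untreated buffer noise and below clear responses, provided these separate. Count agonist responses above each well's min(buffer mean + 3 SD, C). Estimate p separately as the fraction of buffer responses exceeding C.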